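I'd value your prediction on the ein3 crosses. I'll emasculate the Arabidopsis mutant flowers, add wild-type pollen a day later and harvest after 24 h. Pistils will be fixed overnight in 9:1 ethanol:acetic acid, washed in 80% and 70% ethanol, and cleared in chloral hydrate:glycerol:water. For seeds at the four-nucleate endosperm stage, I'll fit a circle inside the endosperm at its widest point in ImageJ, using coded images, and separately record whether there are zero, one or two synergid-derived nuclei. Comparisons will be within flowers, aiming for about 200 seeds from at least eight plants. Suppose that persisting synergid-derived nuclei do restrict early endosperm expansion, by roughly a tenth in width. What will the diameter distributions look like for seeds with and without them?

Clearing and staging by nuclear count are established on young wild-type seeds. They rely on thin, transparent tissue, a visible endosperm boundary and nearly synchronous early divisions. Young ein3 seeds retain those properties, but the count also assumes that every nucleus scored descends from the fertilised central cell. Here, a small seed with two endosperm nuclei and two synergid-derived nuclei could pass as four-nucleate. However, synergid-derived nuclei tend to be smaller and lie towards the micropyle, whereas four true endosperm nuclei are spaced along the cavity, and the plan scores the two kinds separately. Occasional mistakes would slightly narrow the difference, and only frequent ones would hide it.

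Developmental delay is the other consideration, since seeds with extra nuclei might be smaller simply because they lag. Restricting measurements to the four-nucleate stage excludes substantially delayed seeds, and comparison within flowers matches pollination time and maternal condition. A residual lag within the stage remains possible. To account for a tenth of the width, though, it would probably have to span much of that single nuclear cycle, which would also leave affected seeds conspicuously overrepresented at the two-nucleate stage. Nothing given suggests a lag that large, so it is more plausibly a minor contributor.

The expected result is two overlapping distributions, with seeds containing synergid-derived nuclei centred at about 90% of the diameter of their unaffected siblings. If seed-to-seed variation is roughly 10% of the mean, the shift will be about one standard deviation, so the pooled data will probably form one broad peak and size alone will not classify a seed. Even if only 40 of the 200 seeds carry these nuclei, the standard error of the difference would be roughly 2% of the diameter, making the shift readily detectable. Seeds with two such nuclei may be smaller than those with one, but the supposition does not require it.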